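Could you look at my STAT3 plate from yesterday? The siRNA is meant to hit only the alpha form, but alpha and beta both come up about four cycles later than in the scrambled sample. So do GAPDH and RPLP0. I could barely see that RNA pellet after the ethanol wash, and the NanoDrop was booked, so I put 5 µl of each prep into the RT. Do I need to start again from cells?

Not necessarily, so measure the leftover RNA first. A four-cycle shift in both STAT3 forms and both reference genes means roughly 16-fold less amplifiable cDNA, most likely because you lost some of that pellet. However, alpha moved no further than the references, so there's no sign of knockdown yet. I'd confirm that with matched input before judging the siRNA.

1. Quantify both preps, by Qubit if the weak one is below about 20 ng/µl. A roughly 16-fold difference would explain the plate. If that well also looked sparse at harvest, suspect cell loss from the transfection and lower the siRNA dose next time.

2. If the concentrations are similar, suspect ethanol or other carryover inhibiting the RT. Reverse transcribe neat and fivefold diluted RNA. The dilution should come up about 2.3 cycles later, and a much smaller gap indicates inhibition, which a column cleanup should fix.

3. If you have enough RNA, repeat the RT with equal masses, diluting the scrambled sample to match. Even 20–50 ng each is usually enough for these targets. Include no-RT and no-template controls, and be cautious with Cts beyond about 32.

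4. Normalise each isoform to GAPDH and RPLP0. A selective 75% knockdown would put alpha two cycles later. Beta may rise or fall even with an siRNA matching only alpha, usually by less, so look for alpha falling against both the references and beta.

Go back to cells if there's too little RNA, the references still disagree by more than about a cycle, or alpha still hasn't fallen. In that last case, first check that both the siRNA and your alpha assay target the 50-nucleotide stretch of exon 23 that beta lacks. Then try 10 and 25 nM alongside a proven positive control siRNA, harvesting at 48 hours, to separate poor delivery from a poor design.

For the next precipitation, add about 15 µg of GlycoBlue so you can follow the pellet through the wash. It's also worth seeding a plate today, since you'll need biological repeats either way.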